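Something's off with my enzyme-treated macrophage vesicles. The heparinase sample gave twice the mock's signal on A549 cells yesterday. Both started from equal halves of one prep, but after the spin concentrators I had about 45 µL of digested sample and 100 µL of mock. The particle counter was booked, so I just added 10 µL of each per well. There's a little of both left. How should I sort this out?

The volume difference could explain the whole result. With equal recovery, the digested sample was 100/45, or about 2.2 times, as concentrated, which closely matches your doubled signal.

- Count both leftovers in one session, then repeat with equal particles per well, in equal volumes.
- If the counter is still booked, dilute 4.5 µL of digested sample to 10 µL and compare it with 10 µL of mock.
- Read the fluorescence of a small diluted aliquot of each, since concentrator losses vary. If there's too little for another assay, prioritize this and the counts.

If the gap disappears, it was dose. If it persists at matched counts, it may be real, since heparan sulfate can hinder attachment, though this varies by system. Check by repeating with a fresh prep and a heat-inactivated enzyme control. Next time, bring both samples to the same volume straight after concentrating.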